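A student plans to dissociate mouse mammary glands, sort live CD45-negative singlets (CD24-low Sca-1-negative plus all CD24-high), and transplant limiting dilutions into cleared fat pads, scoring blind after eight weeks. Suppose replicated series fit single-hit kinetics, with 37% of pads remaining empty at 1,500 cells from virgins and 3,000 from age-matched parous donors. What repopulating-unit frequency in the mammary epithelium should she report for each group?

Under single-hit kinetics, repopulating units are distributed among injections according to a Poisson distribution, and a pad stays empty only if it receives no effective unit. The empty fraction is therefore exp(−fN), where f is the frequency and N is the number of cells injected. Since −ln(0.37) is almost exactly 1, the dose that leaves 37% of pads empty contains one unit on average. That dose is 1,500 cells for virgins and 3,000 for parous donors.

These are frequencies among sorted cells, so can they stand for the epithelium as a whole? They could not if she had selected a stem-enriched subset, because she would then need to know its share of the epithelium and the activity left outside it. Here, however, the CD24-low Sca-1-negative gate collects the basal and myoepithelial cells, which hold most of the repopulating activity, and the CD24-high gate collects the luminal cells. What she discards is chiefly leukocytes and stroma. Pooled as they come through the sorter, the two gates represent essentially all the recovered epithelium, so no enrichment correction is needed. Any shift in the balance of basal and luminal cells after pregnancy is part of what she is measuring.

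As in any transplantation assay, a unit is defined by its ability to produce an outgrowth under these conditions. She should obtain 95% confidence intervals, and test the difference between groups, from the fits to the full dilution series.

**She should report about 1 repopulating unit per 1,500 mammary epithelial cells in virgins (0.067%) and 1 per 3,000 in parous mice (0.033%), a twofold lower frequency in the parous group.**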